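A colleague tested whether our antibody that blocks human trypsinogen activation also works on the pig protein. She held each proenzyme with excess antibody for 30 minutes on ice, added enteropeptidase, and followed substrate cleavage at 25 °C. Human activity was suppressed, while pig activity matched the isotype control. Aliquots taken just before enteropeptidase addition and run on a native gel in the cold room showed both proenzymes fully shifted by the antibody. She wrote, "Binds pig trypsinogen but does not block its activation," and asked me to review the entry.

An antibody can prevent an irreversible activation only if it reaches its target before the activator does. An ortholog that binds slowly may still be mostly free after half an hour on ice, and warming it with the activator already present comes too late. The human control cannot exclude this, because it says nothing about how quickly the pig protein binds.

When binding is unknown, the remedy is to repeat the pre-incubation at assay temperature before adding activator. Here, however, the pig proenzyme was already fully shifted in an aliquot that had stayed cold. Binding was complete before activation began, so a warm pre-incubation has nothing to rescue. The ordinary review is enough.

1. Subtract the substrate-only blank from every trace, so that spontaneous hydrolysis is not counted as enzyme activity.
2. Look at the samples without enteropeptidase. They should show little activity, confirming that the signal depends on activation during the assay.
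3. Measure cleavage over the same early interval for the antibody and isotype samples of each species, before the substrate runs low.
4. Calculate percent inhibition as 100 × (1 − signal with antibody/signal with isotype control). Use each species' own control, since the two proenzymes need not activate equally fast.
5. Check that the replicates agree, and file the gel beside the traces, because it is what makes this negative result interpretable.
6. Record the antibody concentration, the pre-incubation time and temperature, and the assay temperature with the conclusion.

Her reading is right. I would only attach the conditions: "Binds pig trypsinogen completely after 30 minutes on ice, but does not inhibit its activation by enteropeptidase at 25 °C at the concentration tested." She can close the entry and try another antibody for the pig work.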